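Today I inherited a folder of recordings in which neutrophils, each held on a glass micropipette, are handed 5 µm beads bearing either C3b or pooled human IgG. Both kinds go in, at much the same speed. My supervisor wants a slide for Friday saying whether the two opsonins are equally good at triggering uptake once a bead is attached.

Hand-fed neutrophils can engulf both coatings alike, yet in suspension they leave many bound C3b beads outside. These recordings therefore tell me only about mechanics. For the ranking, I need to shake cells with fluorescent beads at matched, subsaturating coating densities, then chill them and quench external fluorescence in half of each sample. I will compare (Q/U − r)/(1 − r) within donors, where Q and U are background-subtracted means of all neutrophils with and without quencher, and r is the fraction of free-bead signal surviving quenching.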